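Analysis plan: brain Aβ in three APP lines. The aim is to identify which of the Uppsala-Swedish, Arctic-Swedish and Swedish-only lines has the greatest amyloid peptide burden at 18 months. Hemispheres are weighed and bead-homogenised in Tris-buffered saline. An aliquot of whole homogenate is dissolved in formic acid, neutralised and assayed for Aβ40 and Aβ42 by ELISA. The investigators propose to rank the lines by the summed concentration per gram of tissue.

Formic acid is added to whole homogenate, before any pellet has been discarded. Plaque compactness can distort rankings when a 16,000 g saline supernatant is assayed, because diffuse deposits probably remain as suspended fragments while dense cores sediment. Here both kinds are dissolved and counted, so that sorting never occurs. The analysis will proceed as proposed. Readings will be corrected for dilution, summed and divided by the tissue mass represented in the aliquot. Lines will be ranked by their means, with confidence intervals and each mouse treated as one replicate.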